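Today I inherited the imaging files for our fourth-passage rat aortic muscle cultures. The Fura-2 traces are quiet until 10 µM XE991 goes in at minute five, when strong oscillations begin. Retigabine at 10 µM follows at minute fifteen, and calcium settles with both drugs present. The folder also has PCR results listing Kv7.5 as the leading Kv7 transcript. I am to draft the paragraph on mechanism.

I cannot call this off-target yet. Partial block can start oscillations, and this dose leaves Kv7.5-containing channels roughly half their current. Retigabine could drive that past baseline, although it would hardly rescue the more sensitive Kv7.4.

I will first clamp these cells to see how complete the block is, recording vehicle (Iv), blocker (Ix), and combined treatment (Ir). If substantial Kv7 current remains and (Ir − Ix)/(Iv − Ix) reaches one, Kv7 is a sufficient explanation. The literature is inconsistent, so I will also test whether extra XE991 diminishes the rescue.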